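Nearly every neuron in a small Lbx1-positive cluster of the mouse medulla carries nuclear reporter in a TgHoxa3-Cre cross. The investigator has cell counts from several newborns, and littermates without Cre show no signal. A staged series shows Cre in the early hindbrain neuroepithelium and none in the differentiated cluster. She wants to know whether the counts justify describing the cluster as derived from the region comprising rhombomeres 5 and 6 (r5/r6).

TgHoxa3-Cre misleads when unlabeled cells are assigned an origin outside r5/r6, because cells from caudal r6 also escape labeling. This cluster is labeled, so that ambiguity does not arise.

To see why, let p be the fraction of the cluster born in r5/r6. Let q be the share of those cells born within the driver's domain, and let e be the probability of recombination there. The controls argue against reporter leak and late Cre activity, so the expected labeled fraction is f = p × q × e.

Neither q nor e can exceed one, and therefore p is at least f. Incomplete coverage can only lower the labeled fraction. When f is close to one, p must be close to one too.

She should thus use the usual calculation. For each newborn, she divides reporter-positive, Lbx1-positive cells by all Lbx1-positive cells in the cluster, then reports the mean and spread across animals. She can describe the cluster as derived from r5/r6 without adding another driver.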